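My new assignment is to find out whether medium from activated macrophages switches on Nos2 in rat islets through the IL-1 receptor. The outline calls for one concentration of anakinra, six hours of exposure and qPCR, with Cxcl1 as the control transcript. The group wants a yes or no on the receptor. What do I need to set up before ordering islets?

The hard outcome to read would be Cxcl1 falling while Nos2 holds steady. That kind of split occurs in primary human proximal tubular cells given IL-1β, where anakinra can take IL-1β mRNA down to about a tenth and leave Fas almost fully induced. Fas plateaus at a much lower ligand dose, which is the suspected reason. I don't know whether islets do the same, so above all I need to see anakinra block Nos2 itself.

First, I will give islets a wide dilution series of recombinant IL-1β for six hours and find where Nos2 starts rising and where it levels off.

Second, I will choose a challenge that induces Nos2 fully and covers the real exposure. Assaying the medium may give too low a figure, so I will allow a margin.

Third, I will run vehicle, anakinra alone, the challenge alone, and the challenge with anakinra, reading Nos2 and viability. If Nos2 ends up near baseline, I will keep that dose.

Fourth, if Nos2 stays up, I will repeat the check with more anakinra, as far as the islets tolerate it. That is worth trying but may fail. Failure would show that Nos2 escapes blockade, without telling me why.

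Fifth, I will run the macrophage medium with whichever dose passes. If Nos2 is still induced as strongly, that argues against a need for the receptor, though it does not rule out every role for IL-1β.

Sixth, if the group also wants to know about IL-1β made within the islets, I will knock it down and include a rescue, whatever the check shows. I must measure the knockdown, since a remnant could keep a sensitive gene fully on.

I will order enough islets for the pilot, and unless a dose passes it, I will report any negative result as "inconclusive" instead of "no."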